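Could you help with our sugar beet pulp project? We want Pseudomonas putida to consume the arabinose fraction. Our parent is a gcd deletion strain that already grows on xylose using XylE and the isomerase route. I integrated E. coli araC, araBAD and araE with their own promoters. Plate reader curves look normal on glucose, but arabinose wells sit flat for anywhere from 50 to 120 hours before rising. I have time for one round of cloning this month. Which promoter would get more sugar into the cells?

Spend that cloning round on a cassette without araE. Integrate only araC and araBAD, keep their native divergent promoter region, and leave out the araE promoter too.

Wells that wake days apart often contain mutants that have escaped something harmful. In P. taiwanensis with a XylE-containing xylose module, even one natively regulated copy of araE impairs arabinose growth, and araCBAD alone works well. Too much transporter upon induction is the likely cause, though that is unmeasured. If your strain has the same problem, a stronger promoter would probably worsen it, and your glucose wells would give no warning.

I would organize the rest of the work as follows.

1. Confirm the parent's gcd deletion and xylose genes, so that every construct shares a known background.
2. Grow independent clones of both designs on arabinose and glucose for up to a week. Record lag separately from rate, which is the slope of ln(OD) against time.
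3. While you clone, streak out your late wells and retest single colonies on arabinose. One batch can be enough to select mutants, which should now start promptly.
4. Sequence fast isolates from independent cultures, looking at the cassette first. Recurring stops or frameshifts mark a gene for removal. If you find missense changes, delete that gene to learn whether it is still needed, since an enzyme may only need adjusting.
5. Recreate the change in the unevolved parent. Accept the explanation when both lag and rate match the isolates, and only then move the module into your pulp strains.

Experience is mixed across labs, so let your own paired comparison decide for P. putida. Without AraE, arabinose may enter through XylE or a native transporter, but the route is unknown. If the minimal cassette fails, including at the sugar concentration your pulp provides, test weak, graded transporter expression in separate variants.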